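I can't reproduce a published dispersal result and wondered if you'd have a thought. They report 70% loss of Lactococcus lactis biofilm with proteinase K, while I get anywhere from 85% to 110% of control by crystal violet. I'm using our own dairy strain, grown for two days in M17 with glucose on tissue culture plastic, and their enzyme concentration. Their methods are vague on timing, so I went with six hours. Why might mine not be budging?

Most likely it's your strain. L. lactis strains differ widely in surface proteins and polysaccharides, and yours may not rely on protein to hold together. Six hours is normally enough for a susceptible film.

I'd test these on one plate:

- To check the strain, run theirs alongside yours, or use any biofilm known to be protease sensitive. If only that one disperses, the difference is biological.
- The wells may be too acidic if you add enzyme to spent medium, since glucose M17 cultures fall well below proteinase K's optimum. Replace the medium with enzyme in 20 to 50 mM Tris, pH 7.5 to 8, with 1 mM calcium chloride, at 37 °C.
- Your film may be too mature for their dose. Compare 24 and 48 h films at 0.1 and 1 mg/mL, for six hours and overnight, with matched buffer controls.
- The stock may be weak. A drop on skim milk agar should produce clearing within a few hours.
- The enzyme may be loosening cells without detaching them, which could leave staining level or even raise it. Photograph the wells before dissolving the dye and look for wider coverage.

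If active enzyme at the right pH still doesn't lower staining overnight, try DNase I at 100 µg/mL with magnesium and calcium, since DNA may be the scaffold even at two days. Separately, try 10 mM sodium periodate to probe for polysaccharide. It can raise staining too, so check any clear increase against attached cell counts. It's also worth emailing the authors for their strain and timing, particularly whether the enzyme was present during growth, because preventing a biofilm is much easier than dispersing one.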